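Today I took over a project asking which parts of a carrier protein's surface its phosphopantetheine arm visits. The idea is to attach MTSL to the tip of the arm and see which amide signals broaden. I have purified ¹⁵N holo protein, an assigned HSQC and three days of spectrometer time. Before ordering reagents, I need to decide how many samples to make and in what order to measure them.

Make one MTSL sample, measure it, and then reduce it with ascorbate to get the diamagnetic reference. I need the arm to behave alike in both measurements, and reduction adds just one hydrogen atom.

A parallel ATSL sample would be easier to schedule, but its acetylated head group can hold the arm in two slowly exchanging states. The peaks I most need would then double, despite a clean mass spectrum. Dividing by one component would inflate intensity ratios about twofold and make the label seem too distant. This is known from only one protein, so mine needs its own check.

I will label reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, run size exclusion and confirm the mass. After collecting all paramagnetic data, I will add fivefold excess ascorbic acid from a 200 mM stock and allow two hours at 25 °C. DTT and TCEP would detach the label. With the pH verified and peak recovery complete, I will repeat everything and calculate Γ₂ = R₂(paramagnetic) − R₂(reduced), provided an overlay with holo shows no doubled peaks.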